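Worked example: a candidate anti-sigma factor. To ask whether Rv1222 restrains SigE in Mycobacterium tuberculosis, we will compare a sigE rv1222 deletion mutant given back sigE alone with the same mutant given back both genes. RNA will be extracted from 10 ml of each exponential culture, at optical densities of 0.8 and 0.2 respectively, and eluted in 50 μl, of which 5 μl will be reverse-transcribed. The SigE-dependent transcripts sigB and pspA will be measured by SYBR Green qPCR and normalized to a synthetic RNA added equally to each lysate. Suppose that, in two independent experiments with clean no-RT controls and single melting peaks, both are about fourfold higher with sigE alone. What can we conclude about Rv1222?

It helps to follow the transcripts from flask to final ratio. Ten millilitres at an optical density of 0.8 contains roughly four times as many cells as ten millilitres at 0.2. With similar lysis, the sigE-only lysate therefore starts with about four times as much of every RNA. You elute both samples in 50 μl and reverse-transcribe a tenth of each, so that excess passes straight into the qPCR, where it is worth about two cycles.

The synthetic RNA does not remove it. Added equally to each lysate, it tracks losses during purification, reverse transcription and amplification, but it cannot report how many cells were harvested or how much RNA stayed inside unbroken ones. Your ratio measures transcript recovered per 10 ml of culture. To account for the result, this bias would have to be fourfold, which is just what the densities predict. Repeating the experiment reproduces the bias, while the no-RT controls and melting curves only support the identity of the signal.

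Dividing by optical density leaves a ratio near one, although that correction is rough. Lysis efficiency and cell physiology can differ between these densities, and sigB responds to growth state and stress, so a modest real effect could be hidden. Unequal sigE expression from the two constructs could also matter, but nothing here requires that additional explanation.

These data therefore give no evidence that Rv1222 restrains SigE: sigB and pspA appear about equally abundant per cell. They do not exclude anti-sigma activity either, particularly in unstressed cultures with little SigE activity. Measure sigA or 16S rRNA in the existing cDNA, which I expect will also be about fourfold higher. Then repeat at matched densities, normalize to validated SigE-independent transcripts, check sigE expression in both strains, and include a SigE-inducing condition such as mild SDS stress.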